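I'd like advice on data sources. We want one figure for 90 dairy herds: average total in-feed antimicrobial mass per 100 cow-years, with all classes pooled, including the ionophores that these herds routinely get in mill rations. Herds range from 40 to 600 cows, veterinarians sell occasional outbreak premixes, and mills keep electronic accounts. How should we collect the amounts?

Unequal herd size is the obvious concern, but your cow-year denominator allows for it.

The natural choice, invoices backed by interviews, pairs sources that can fail together and so falsely reassure. Geneticists meet this when repeating an antibody-based search for a protein's DNA binding sites misses the same sites again. Here, both sources can omit veterinary premixes, which badly undercounts herds using medically important drugs.

For that to distort your figure, the omitted products would have to form a substantial share of it. Routinely fed ionophores dominate pooled totals, and yours appear on mill invoices. Use those, with interviews as confirmation. Calculate grams as kilograms of feed × mg/kg ÷ 1000, prorate to your period, and express the sum per 100 cow-years.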